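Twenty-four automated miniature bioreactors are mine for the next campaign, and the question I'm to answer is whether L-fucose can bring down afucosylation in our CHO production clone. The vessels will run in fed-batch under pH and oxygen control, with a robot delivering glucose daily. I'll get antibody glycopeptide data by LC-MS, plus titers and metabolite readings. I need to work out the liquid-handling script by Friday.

The script needs two ways of giving fucose. A lone bolus over full glucose can show almost nothing in cells that respond when fucose displaces much of their glucose feed. That contrast comes from plates, and labs disagree in their results. Replacement does work in pH-controlled bioreactors, but it isn't established to beat boluses there, so I'll check directly.

I'll assign replicate vessels to glucose only, our usual bolus, and replaced fractions of 66.6%, 33.3% and 16.7% by mass. From day 4, the robot will deliver that fraction of each normal glucose dose as fucose and the rest as glucose. The middle level matters, because the shift may peak below the top one.

I'll watch osmolality, viability and residual glucose, stepping the fraction down if glucose empties. High fucose costs around a fifth of the titer in reactors, so yield goes beside every glycan result. Since high-mannose forms also drop, I'll subtract them from total afucosylation before normalizing.

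A working bolus stays. Otherwise I'll choose the lowest fraction with a useful shift and tolerable yield, and reject fucose here only if nothing works.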